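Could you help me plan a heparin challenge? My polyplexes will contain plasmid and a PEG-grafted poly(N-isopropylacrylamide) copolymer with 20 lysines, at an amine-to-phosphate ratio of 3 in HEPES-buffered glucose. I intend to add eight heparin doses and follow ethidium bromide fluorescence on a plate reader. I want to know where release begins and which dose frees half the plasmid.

Both answers depend on your baseline, so settle that first. This copolymer can cut ethidium fluorescence by around a quarter in the absence of DNA. If that also happens in your polyplex wells, subtracting plain dye will hide some accessible plasmid, especially where release is just starting.

On one plate, read dye alone, free plasmid with dye, and your working concentration of polymer with dye. Repeat all three at every heparin dose, since you cannot assume that the shift stays constant. Compare each polymer-induced shift with the net free-plasmid signal and with the small signal at the foot of the curve.

If it matters against either, calculate the following, with dye and the same heparin dose in every term:

Recovered fraction = (polyplex − polymer blank)/(free plasmid − polymer-free blank).

This is workable, although better accuracy has not been demonstrated. Should only unbound polymer dim the dye, it could overstate accessibility. Check on a gel that free plasmid reappears as fluorescence returns.

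Fit the half-release dose to these values, and use polymer-free blanks throughout only if the shift is negligible on both counts.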